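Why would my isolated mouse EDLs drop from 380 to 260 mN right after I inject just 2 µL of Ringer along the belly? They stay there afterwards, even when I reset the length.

Most likely the needle itself is injuring fibers. Lengthwise passes can cost an isolated EDL roughly 30% of its tetanic force without any fluid, though the size may differ in mouse. The fibers run slightly obliquely, so a needle along the belly probably cuts or depolarizes far more of them than its width suggests. Resetting length won't bring those back.

A mouse EDL weighs about 10 mg, so 2 µL is roughly a fifth of its volume and could distend it, but may add little to the needle's damage. The other candidate is handling, if you lift or unmount the muscle to inject it.

To separate these, take three or four muscles each through handling only, needle insertion without fluid, and the full injection. Get three stable tetani first, then recheck optimal length and test every five minutes for half an hour. Use 100 to 200 Hz, since twitches can hide the damage. If the needle alone reproduces the drop, you need a finer tip and a shorter track. If it takes fluid, reduce the volume and rate, with recovery suggesting swelling and a lasting deficit suggesting damage. If handling is enough, inject with the muscle mounted and submerged. Look under the dissecting scope too, since opaque, retracted fiber segments are a good sign of injury.

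For the next attempt, I'd use a beveled glass micropipette with a tip around 20 to 30 µm, make one short entry at a shallow angle parallel to the fibers, and deliver over 30 to 60 seconds. Drop to 0.1 to 0.2 µL if fluid proves to matter. Use Ringer from that day's bath, which rules out a bad aliquot, and aim to keep force within about 5% of baseline.

If this is the vehicle for a small molecule, bath application for 30 to 60 minutes avoids the problem. For something that won't diffuse in, dose in vivo and isolate later, with a vehicle-injected opposite leg. If you must accept the loss, use each muscle's post-injection baseline, give vehicle controls identical passes and report absolute force too, because the injury could distort whatever you measure next.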